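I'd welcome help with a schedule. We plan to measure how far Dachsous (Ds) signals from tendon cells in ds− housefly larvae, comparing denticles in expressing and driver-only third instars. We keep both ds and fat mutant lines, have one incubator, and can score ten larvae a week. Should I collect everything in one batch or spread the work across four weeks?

Before fixing dates, look at what separates your groups: one makes a large amount of an extra protein and the other makes none. Such a contrast captures every consequence of the material, although we tend to name only the interesting one. People assaying tagged proteins in delivery particles meet this when untagged particles also give a signal, possibly by weakly activating the detection enzyme. It hardly affects a strong reading, but can account for all of a faint one.

Your faint reading will be the outermost responding row, which is exactly the one that sets the range. Any background there would make the signal seem to travel too far, however you batch the work. In Drosophila, distant rows show unexplained shifts even when Ds has no Fat to bind. I can only suspect this in houseflies, but the schedule should let you find out.

Start now by crossing the same driver and Ds transgene into your fat mutants, keeping driver-only fat mutants as their separate baseline. Then use the four weeks, rearing all four genotypes together in every batch. Score blind, and review the variance once you have five larvae of each. Measure each expressing group against its own baseline, and include a row in the range only when the ds− shift toward the source is greater than that in the fat mutants.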